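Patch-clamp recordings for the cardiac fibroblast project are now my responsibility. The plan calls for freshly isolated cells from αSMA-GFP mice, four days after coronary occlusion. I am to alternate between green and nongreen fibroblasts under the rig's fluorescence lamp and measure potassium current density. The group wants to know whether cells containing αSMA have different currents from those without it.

My weak point is the nongreen control. At this stage, green means αSMA roughly nine times in ten, but the reporter may reveal only a fifth of the cells that have the protein. I could patch myofibroblasts in both groups and wrongly conclude that their currents match those of other fibroblasts.

Support for those proportions is slim, so I will first fix a day 4 preparation and co-stain GFP and αSMA, with nontransgenic, uninjured and label-omission controls. After excluding nonfibroblasts, I will count overlap in both directions and the share of nongreen cells containing αSMA. I want both overlaps above 90% and that share below 10%.

If it fails, I cannot select by intracellular antibody beforehand, because I need living cells. I will propose day 10, when reporter and protein should largely agree, and repeat the staining check there. The currents would then describe a more mature scar. If the group insists on day 4, I will label the recordings as reporter-positive versus mixed fibroblasts and make no claim about αSMA-negative cells.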